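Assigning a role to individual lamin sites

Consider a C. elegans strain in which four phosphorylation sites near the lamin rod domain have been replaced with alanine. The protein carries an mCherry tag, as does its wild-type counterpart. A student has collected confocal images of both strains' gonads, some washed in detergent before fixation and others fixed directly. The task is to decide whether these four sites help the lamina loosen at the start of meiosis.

Loosening has two visible signs: lamin becomes extractable, and some moves from rim to interior. A partial mutant can keep the first while losing the second, so detergent alone may conceal its defect. The directly fixed gonads must therefore be scored for redistribution. In single equatorial planes, calculate each nucleus's Q as (mean rim − background)/(mean interior − background). Each gonad then supplies one replicate, D, its mean transition-zone Q divided by its mean mitotic Q. Normal redistribution puts D below 1. A mutant reliably nearer 1 than wild type is defective, however readily its lamin washes away.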